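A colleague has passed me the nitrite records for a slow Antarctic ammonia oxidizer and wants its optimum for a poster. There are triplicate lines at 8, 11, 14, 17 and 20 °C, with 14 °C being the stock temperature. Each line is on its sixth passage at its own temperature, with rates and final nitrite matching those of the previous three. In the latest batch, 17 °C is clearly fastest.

The quickest batch can mislead when cells have only recently been warmed, since they may lose speed over successive transfers. These lines have spent six passages at their assigned temperatures, and the last four agree, so their rates are already sustained ones. I can analyze the latest batch in the ordinary way. I will fit ln(nitrite) against time over each exponential segment, average the triplicates, and plot the means with their spread. The poster can give 17 °C as the optimum among the temperatures tested, with no further culturing.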